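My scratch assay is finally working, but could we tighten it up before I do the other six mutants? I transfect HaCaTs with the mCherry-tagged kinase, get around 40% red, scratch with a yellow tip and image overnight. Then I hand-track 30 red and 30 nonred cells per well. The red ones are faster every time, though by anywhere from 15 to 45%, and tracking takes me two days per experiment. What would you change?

I'd automate the tracking with a nuclear label and make separate mCherry-only wells your baseline. Automation should cut two days to an hour or two and give you hundreds of cells. With only 30 per group, much of your 15–45% spread could be sampling noise.

- Add a far-red live dye such as SiR-DNA, at about 250–500 nM, two hours before imaging. Check once that it doesn't slow closure. Hoechst is cheaper, but more phototoxic overnight.
- Image every 10 minutes at 10x, with three or four fields per well. Track in Fiji using TrackMate with StarDist, and set the red threshold from untransfected cells.
- Compare cells at similar starting distances from the edge, say within 100 µm, because front rows move differently. Use a fixed window, such as 2–12 hours, and report both speed and progress into the gap.
- Standardize seeding, time since transfection and serum, and wash twice after scratching. Keep the yellow tip unless widths vary a lot, in which case silicone inserts help.
- Include mCherry alone and your current kinase on every plate, plus a kinase-dead version if you have one. These control for transfection itself and give each mutant a same-day reference.

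HaCaTs move as a sheet, so red cells can pull or signal to their neighbors and shrink or even reverse the apparent difference. A mutant that mainly speeds up its neighbors would look inhibitory. Compare absolute speeds for all cells first, then red and nonred separately, each against its counterpart in mCherry-only wells with a similar red fraction. Your kinase may not affect neighbors, but trust the red to nonred ratio only for constructs whose nonred cells match those controls. Also plot speed against brightness, so a poorly expressed mutant doesn't pass for an inactive one.

Before scaling up, run one pilot and check about 20 automated tracks by hand. Then run all the constructs together in duplicate wells on three or four separate days, treating each day as one replicate. If the mutants differ too subtly to rank, move to stable pools sorted for matched expression.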